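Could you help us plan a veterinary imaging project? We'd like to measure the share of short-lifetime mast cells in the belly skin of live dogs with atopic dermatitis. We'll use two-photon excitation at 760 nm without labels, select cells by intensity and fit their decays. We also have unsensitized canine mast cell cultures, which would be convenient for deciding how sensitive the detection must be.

Decide that in the dogs' skin. In human forearm dermis, presumed mast cells with short lifetimes are roughly two and a half times brighter than long-lifetime ones, although unsensitized cultures show the opposite order. Whether dogs do the same isn't established. If they do, overlooking faint cells could exaggerate your short-lifetime share.

First establish safe power for canine skin at your depth. Collect pilot fields, including faint granular objects in collagen gaps. Fit two exponentials and define groups from your own distribution of amplitude-weighted mean lifetimes. With depth and power matched, see which group gives fewer binned photons and whether its weakest members reach background or your selection limit.

Should they reach either, try relaxing that limit, binning more or exposing longer at unchanged power, checking the safety of any added exposure. Recovery of true mast cells is unproven, so examine newcomers' size, shape, granularity and lifetime for signs of elastin or other immune cells.

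Retain your settings if both groups are comfortably detectable. If not, work to the fainter one and report how the share changes with settings.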